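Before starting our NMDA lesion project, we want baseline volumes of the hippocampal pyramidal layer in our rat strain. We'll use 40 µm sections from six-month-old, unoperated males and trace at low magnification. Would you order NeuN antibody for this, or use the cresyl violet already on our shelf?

A stain that shows several cell types can mislead when one replaces another. In NMDA lesions, glia blur the edge, and cresyl violet can reveal half the NeuN volume, or less after months. Early 7 T scans can identify successful lesions but overshoot about fivefold. Reports are mixed, so check those effects when you reach the lesion work.

These rats, though, are unoperated. They have no oedema or glial scar, and the densely packed pyramidal layer stands out well with a Nissl stain.

Use your cresyl violet. Take regularly spaced sections from a random start, outline the layer, and multiply the summed area by the distance between sampled sections.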